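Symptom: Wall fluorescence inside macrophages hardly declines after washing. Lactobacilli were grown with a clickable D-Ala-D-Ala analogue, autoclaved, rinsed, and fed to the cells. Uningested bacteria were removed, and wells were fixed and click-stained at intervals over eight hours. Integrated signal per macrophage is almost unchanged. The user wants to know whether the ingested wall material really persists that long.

A flat trace can mislead when living intracellular bacteria retain probe and keep incorporating it, replacing label as fast as they lose it. That situation calls for a chase under a reversible synthesis inhibitor. These lactobacilli, however, were autoclaved before uptake. They cannot make peptidoglycan, and neither can macrophages, so nothing is replenishing the label. An inhibitor would have nothing to block, and the ordinary reading is correct.

Proceed with the usual analysis. Subtract the background measured in macrophages fed unlabeled bacteria, integrate the fluorescence per cell, and normalize to the first time point. Use a counterstain to confirm that bacterial loads are comparable, and check that macrophages have not detached or multiplied appreciably.

Report that labeled wall material persists over the eight hours observed. Do not extract a half-life from a nearly horizontal line. If you need one, extend the time course until there is a clear decline. Where that decline is exponential, fit L(t) = A·exp(−kt) + C and calculate ln(2)/k.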